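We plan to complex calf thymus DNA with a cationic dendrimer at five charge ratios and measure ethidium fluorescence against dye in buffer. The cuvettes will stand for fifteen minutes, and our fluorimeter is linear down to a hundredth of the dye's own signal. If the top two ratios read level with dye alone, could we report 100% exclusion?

The usual worry would be that the detector has bottomed out, but your linear range disposes of that. Consider instead that your additive can reach the probe as well as the DNA. Anything that impairs signal production gets credited with changing the thing measured. Microbiologists meet this when oxidants make a gene's response look weak, probably because they inactivate the enzyme used to report it or reduce its synthesis.

If your dendrimer dims ethidium, that loss could cancel the light from exposed DNA. PNIPAm-graft-PEG-block-polylysine copolymers can quench the dye by around 25% on their own, although your material needs its own test.

So withhold the claim until you have read dendrimer plus dye, without DNA, at all five concentrations after the same wait. If these fall below dye alone, calculate remaining fluorescence as 100 × (sample − its dendrimer blank)/(free DNA − dye alone).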